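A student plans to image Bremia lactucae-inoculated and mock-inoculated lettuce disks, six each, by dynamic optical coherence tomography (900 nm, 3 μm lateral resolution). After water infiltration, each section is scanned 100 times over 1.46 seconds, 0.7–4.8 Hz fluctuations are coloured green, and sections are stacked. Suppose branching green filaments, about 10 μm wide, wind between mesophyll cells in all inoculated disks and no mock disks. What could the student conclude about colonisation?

The student could conclude that Bremia has colonised the mesophyll of all six inoculated disks, and could map its hyphae in three dimensions within the imaged volume.

The green colour reports motion and is not a specific label, so could the filaments be active plant structures or optical artefacts? Veins, streaming host cytoplasm and artefacts of infiltration or scanning would also appear in the mock disks, which have no such filaments. A host response to infection would follow the outlines of plant cells, rather than form branching tubes between them. That shape, position and 10 μm width fit downy mildew hyphae, and 3 μm resolution is sufficient to resolve them.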